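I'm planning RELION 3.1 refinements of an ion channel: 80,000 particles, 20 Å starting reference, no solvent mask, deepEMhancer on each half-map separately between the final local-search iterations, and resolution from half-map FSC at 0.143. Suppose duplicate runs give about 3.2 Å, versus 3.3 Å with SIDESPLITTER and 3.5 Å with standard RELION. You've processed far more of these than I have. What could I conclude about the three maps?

I first ask what FSC relies on: independent errors in the two halves. One network could add similar protein-like detail to both, even when applied separately. Here, though, it only modifies alignment references, and the final half-maps are rebuilt from the particle images. Invented detail would have to survive through small pose changes during a few local searches. With 80,000 particles already reaching 3.5 Å, I would expect real signal to dominate, although bias of a Fourier shell or two is plausible.

I also consider that deepEMhancer learned from masked, model-sharpened protein maps. A channel's ordered core fits that training, while its detergent or lipid belt tends to be erased. That should help alignment, particularly against an unmasked baseline, so some of the gain may be ordinary solvent suppression.

Provided FSC uses the final unenhanced half-maps, treated identically, I would conclude that both methods probably improve modestly on unmasked standard RELION, with deepEMhancer comparable to SIDESPLITTER or marginally ahead. Their 0.1 Å gap is only about three shells in a 300 Å box, too little for a firm ranking, and duplicate runs would share any bias. I would look for the improvement in side-chain density in identically sharpened, unenhanced maps.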